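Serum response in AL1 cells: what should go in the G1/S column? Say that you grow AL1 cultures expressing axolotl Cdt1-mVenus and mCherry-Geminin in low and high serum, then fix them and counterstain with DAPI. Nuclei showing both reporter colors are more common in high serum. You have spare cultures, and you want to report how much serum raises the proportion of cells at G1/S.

Entering every two-color nucleus would overstate G1/S by however many are in G2/M, and could misstate the serum effect. In cultured axolotl cells, this reporter has a second double-positive window from G2/M through mitosis.

Check: Not every lab gets the same result, so examine your own cultures. Look for early mitoses with both colors, or two-color nuclei with double the DAPI signal of mVenus-only nuclei. If early mitoses instead have only mCherry and two-color nuclei have near-G1 DNA, use the whole count.

Remedy: If either sign is present, expose the spare cultures to EdU for a period spanning G2 plus M, trying 24 hours first. The aim is to mark cells that have already been through S phase. Mitoses and most mCherry-only nuclei should be labeled at both serum levels. If mitoses are not, try a longer exposure.

Scoring: Count mitoses separately, and list EdU-positive two-color nuclei as probable G2/M. For each serum level, fill the G1/S column with the two-color fraction multiplied by its EdU-negative share.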